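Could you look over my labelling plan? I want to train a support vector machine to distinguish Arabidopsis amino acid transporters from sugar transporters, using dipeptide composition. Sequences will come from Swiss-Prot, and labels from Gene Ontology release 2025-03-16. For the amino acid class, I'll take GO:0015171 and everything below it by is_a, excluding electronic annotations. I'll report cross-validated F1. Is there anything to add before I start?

The release date matters here. In 2025-03-16, a faulty is_a link puts glutamate-gated ion channels (GO:0004970) beneath your amino acid term, bringing in AtGLR3.3. Glutamate opens that channel, but inorganic ions pass through it. Excluding electronic annotations won't help, because evidence filters never examine links between terms.

Build the class this way:

1. List GO:0015171 and its is_a descendants. For each term that contributes proteins, read the definition and ask whether an amino acid crosses the membrane.
2. Delete GO:0004970 and all its descendants from the list, along with any other branch that fails that question.
3. Match direct annotations to what remains, since already propagated ones may carry the error. Keep any protein with independent, valid support.
4. Tabulate members by family and domain, and read up on unexpected ones. A rare domain alone doesn't make a label wrong.

This false label costs little accuracy, so a good F1 won't tell you it is there. Prune before training so that your labels mean what you say they mean.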